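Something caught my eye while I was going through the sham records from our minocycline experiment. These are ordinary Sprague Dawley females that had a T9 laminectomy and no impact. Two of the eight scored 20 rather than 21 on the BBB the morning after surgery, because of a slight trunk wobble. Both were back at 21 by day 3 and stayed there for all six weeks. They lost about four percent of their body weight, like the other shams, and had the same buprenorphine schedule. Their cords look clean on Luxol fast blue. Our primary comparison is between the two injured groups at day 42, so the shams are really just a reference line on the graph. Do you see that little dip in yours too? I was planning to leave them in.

Yes, leave them in. A one-point dip the morning after a laminectomy is common and nothing to worry about. The back muscles have just been cut and retracted, and soreness or lingering drug effects can easily cause a slight wobble, which is all that separates 20 from 21. Recovery by day 3, ordinary weight loss and clean histology all argue against meaningful cord damage.

Plot the scores as recorded, with all eight animals. Your day 42 comparison between the injured groups is unaffected, and dropping these two would be harder to justify than keeping them. If you want to mention it, one sentence will do: "Two of eight shams showed mild trunk instability on day 1 (BBB 20), which resolved by day 3."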